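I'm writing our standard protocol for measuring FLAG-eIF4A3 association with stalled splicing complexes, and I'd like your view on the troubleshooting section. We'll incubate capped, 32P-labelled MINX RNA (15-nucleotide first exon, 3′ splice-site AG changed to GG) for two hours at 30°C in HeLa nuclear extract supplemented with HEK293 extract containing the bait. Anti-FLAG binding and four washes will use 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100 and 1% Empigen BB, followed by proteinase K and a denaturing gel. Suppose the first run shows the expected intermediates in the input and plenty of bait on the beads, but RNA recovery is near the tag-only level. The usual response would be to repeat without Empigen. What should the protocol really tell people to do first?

We can start with what that first run would rule out. Intermediates in the input mean that spliceosomes assembled and completed the first step, as the GG mutation should allow, and they argue against wholesale RNA degradation. Plenty of bait on the beads means that FLAG capture tolerates the buffer. So we need to explain why captured eIF4A3 brings no RNA with it.

Could blocking exon ligation be responsible? That is unlikely, because eIF4A3 can load before the second step. Empigen is a more serious candidate, since at 1% it disrupts many protein contacts. However, an assembled exon junction core clamped on RNA is unusually stable, so we should ask whether this substrate can form one.

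The core sits about 20 to 24 nucleotides upstream of the exon junction, and our first exon is only 15 nucleotides long. The normal binding site is missing, and no change of wash buffer can supply it. Yet eIF4A3 is also recruited to the spliceosome through proteins, notably CWC22, so it could be present without gripping the exon. That is the kind of association Empigen might strip away. Omitting the detergent could therefore recover some signal, but we couldn't read that as deposition, and another blank would leave us unsure whether the bait works at all.

The protocol should first tell people to repeat the experiment alongside a MINX GG substrate with a full-length first exon, at least about 35 nucleotides, keeping the buffer unchanged. Recovery of only the longer substrate would validate the bait and washes and implicate the missing site. Because our interest includes protein-mediated association, we should also process half of each reaction without Empigen, with matched tag-only controls. I am confident that the short exon precludes normal deposition, but whether a looser association survives milder washing remains open.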